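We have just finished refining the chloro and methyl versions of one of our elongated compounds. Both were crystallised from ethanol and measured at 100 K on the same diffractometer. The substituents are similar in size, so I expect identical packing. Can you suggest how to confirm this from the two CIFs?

Structures like yours arise as molecules assemble into repeating arrangements, and close analogues may share only part of that assembly. XPac can declare 3-D similarity from alternate molecules alone. Mercury's usual 15-molecule overlay can succeed within a double layer despite different stacking.

First, compare the cores in XPac and verify that every molecule belongs to the 3-D construct. Second, set Mercury's packing comparison to allow molecular differences and overlay 20 to 30 molecules, using more if needed to get past one double layer. Your crystals qualify as isostructural only if all of those match as well.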